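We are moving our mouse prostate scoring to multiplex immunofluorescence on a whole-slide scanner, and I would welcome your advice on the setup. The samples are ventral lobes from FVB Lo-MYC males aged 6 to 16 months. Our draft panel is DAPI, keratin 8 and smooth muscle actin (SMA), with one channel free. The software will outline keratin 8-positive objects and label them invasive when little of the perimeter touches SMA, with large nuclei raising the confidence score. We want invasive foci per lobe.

Give the free channel to keratin 5 or p63. This matters more than any software setting. Cribriform lesions in this model often lose almost all their SMA while remaining in situ with some basal cells, so your classifier would call them cancer. Keratin 8 cannot help, since it marks both precursors and carcinoma.

1. Verify the basal signal in benign glands on every slide, and prepare an adjacent H&E section to judge architecture.

2. Let low SMA coverage flag borders for review, particularly around cribriform glands. Inspect these at full resolution, because segmentation can overlook thin, flattened basal cells.

3. Remove nuclear size from the score. Atypia falls from prostatic intraepithelial neoplasia (PIN) through cribriform lesions to microinvasion, returning in larger tumors, so your weighting would penalize the earliest invasion.

4. Assign four labels. PIN has polarized atypical columnar cells, open lumens and a mostly intact basal layer. Cribriform PIN has unpolarized layers bridging the lumen, some basal cells and no stromal entry. Apparent microinvasion has small buds or nests reaching stroma through SMA gaps, with basal status recorded. Unequivocal carcinoma infiltrates stroma or fat and has no basal cells whatsoever.

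5. Image a second level before accepting any object as basal-negative. Nearby lymphocytes are only supportive, and neither Nkx3.1 loss nor brighter MYC should be required.

6. Export microinvasion and carcinoma in separate columns. Anything scanned with the draft panel remains suspected invasion until it has a basal stain.

7. Compare the output with age. Microinvasion is expected at around a year, so frequent carcinoma at six months should send you back to the basal channel.

These criteria are descriptive and come without error rates or validated size thresholds. Score a pilot batch with the basal channel hidden and then visible to estimate your overcalling, and lock the rules before the full run. Revalidate if you change strain or driver.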